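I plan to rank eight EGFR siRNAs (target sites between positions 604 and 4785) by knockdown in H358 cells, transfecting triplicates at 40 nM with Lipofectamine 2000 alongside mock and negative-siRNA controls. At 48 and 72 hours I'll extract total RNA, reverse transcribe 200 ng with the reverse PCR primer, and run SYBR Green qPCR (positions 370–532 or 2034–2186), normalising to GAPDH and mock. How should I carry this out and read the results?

I need to ask whether an amplicon means the same thing in treated and mock cells. In mock cells it mostly represents intact message. After siRNA treatment it can also represent cleaved fragments, and priming reverse transcription with the reverse PCR primer requires only that short stretch to survive. Neither GAPDH nor mock normalisation removes this contribution.

Would the error at least be equal across siRNAs? I doubt it. The 370–532 amplicon lies upstream of every cut, while 2034–2186 lies upstream or downstream depending on the siRNA, sometimes kilobases away. Fragments are often cleared quickly, but clearance varies, and cleavage is still producing them at 48 and 72 hours. As a rough illustration, fragments amounting to 15% of the mock signal would turn 85% knockdown into 70%, enough to reorder good candidates.

I therefore expect knockdown to be understated for some siRNAs, with a ranking that depends on the primers. I would keep the transfection design but add an efficiency-checked amplicon spanning each cleavage site, comparing it with mock and negative siRNA using the same primers, with no-RT controls. I would rank on those values, read weaker knockdown at the two original amplicons as probable fragment signal, and confirm the leaders by EGFR immunoblot at 72 hours.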